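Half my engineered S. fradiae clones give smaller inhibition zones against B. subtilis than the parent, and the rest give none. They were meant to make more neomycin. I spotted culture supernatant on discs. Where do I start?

Start by checking the clones, since zones that only shrink or vanish suggest the construct or the engineering process has hurt production.

1. Regrow several alongside the parent and an empty-vector control, without antibiotic in the production medium. Compare biomass and zones on days three, five and seven, since they may just be slower. If you replaced native promoters, even with constitutive ones, production may lag despite normal growth.
2. Include neomycin standards and adjust supernatants to pH 8, because acidity suppresses activity.
3. Check the edit and neomycin cluster by PCR, especially in the inactive clones, and discard any with deletions.

If the empty-vector control is also poor, suspect the vector or transformation, and remake the clones by conjugation or at another integration site. If only the full construct hurts, try a weaker promoter, since overdriving an operon can unbalance the pathway, or add a copy of the resistance gene aph.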